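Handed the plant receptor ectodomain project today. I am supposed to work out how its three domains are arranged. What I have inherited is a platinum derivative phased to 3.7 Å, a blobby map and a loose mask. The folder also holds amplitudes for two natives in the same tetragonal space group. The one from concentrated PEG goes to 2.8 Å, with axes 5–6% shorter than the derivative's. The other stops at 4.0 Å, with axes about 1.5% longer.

What does combining these maps require? The molecule must have the same shape in both crystals. The PEG crystal has shrunk enough that its domains may have shifted, which one rigid operator cannot describe, and my mask is too vague to split reliably. So I will run cross-crystal averaging against the 4.0 Å native first, refining from near identity. If new helices appear, I will extract density for each domain and use those pieces as separate molecular-replacement probes in the 2.8 Å data. That is where I will eventually build.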